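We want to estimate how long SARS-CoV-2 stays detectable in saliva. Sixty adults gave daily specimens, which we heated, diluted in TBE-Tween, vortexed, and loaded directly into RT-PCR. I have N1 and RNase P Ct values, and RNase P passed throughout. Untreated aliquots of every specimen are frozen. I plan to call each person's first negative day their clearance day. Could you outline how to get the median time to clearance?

A median taken from these calls could be too short. Vortexing unextracted saliva just before loading can delay Ct enough to make a positive look negative, probably by transferring inhibitory particles. Weak specimens late in infection are especially easy to lose, and passing RNase P does not exclude this. Secure the negatives first.

1. Check the effect in your assay, since the evidence is limited and other labs' findings are mixed. Spike a few dozen individual negative salivas with inactivated virus at about a million genome copies per mL before processing. Test each mixed and settled, in replicate.
2. Compare detection rates and the delay, defined as observed minus expected Ct. At full efficiency, apparent fold loss equals 2 raised to that delay. Confirm that N1 performs in saliva, and set your cutoff from your own standard curve and detection limit.
3. If settling helps, rerun the frozen aliquots. Heat them at 95 °C for 30 minutes, cool them closed, and mix with an equal volume of 2× TBE-Tween.
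4. Leave them upright and undisturbed at room temperature for at least five minutes. Transfer 5 µL of the upper liquid into 15 µL of master mix. Never remix between wells, and let disturbed sediment settle again. This handling is the key change.
5. Test a separately spiked aliquot for each negative that would define clearance, because some specimens lose viral signal even after settling. Extract RNA if the spike fails or a later day is positive. Do not count on dilution or extra heat, and treat unresolved specimens as missing.
6. Place clearance between the last positive and the first of the sustained, credible negatives. Estimate the median with an interval-censored survival analysis, right-censoring anyone still positive at the end. Report it as the duration of detectable salivary RNA with this assay.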